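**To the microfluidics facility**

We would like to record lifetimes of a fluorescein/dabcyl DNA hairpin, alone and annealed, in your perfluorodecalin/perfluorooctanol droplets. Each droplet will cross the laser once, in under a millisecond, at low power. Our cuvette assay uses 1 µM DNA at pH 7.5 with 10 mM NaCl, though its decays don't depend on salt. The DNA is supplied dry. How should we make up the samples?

**Reply**

Bleaching is the usual concern with fluorescein, but one brief, weak exposure leaves little opportunity for it. What matters more is that your evidence about the buffer comes from a vessel with no oil in it. A variable can be harmless in one format and influential in another that adds a large interface. With your present recipe, you could report lifetimes, too long or too short, that belong only to DNA in droplets.

Low salt distorts hairpin decays in this carrier despite a flat salt response in cuvettes, probably through the interface, and more salt restores agreement. Make up 1 µM hairpin in 25 mM Tris, pH 7.5, 150 mM NaCl and 0.2 mM MgCl2, with no detergent. Send enough buffer for every aqueous inlet, and keep some hairpin and duplex for cuvette measurements. We'll compare the formats first, and raise the salt in both if they differ.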